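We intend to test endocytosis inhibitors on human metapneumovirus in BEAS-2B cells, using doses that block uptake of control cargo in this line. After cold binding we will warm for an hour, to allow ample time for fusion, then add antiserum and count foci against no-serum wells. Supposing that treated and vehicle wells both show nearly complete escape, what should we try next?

Most people would suspect underdosing, but your doses already block control cargo.

Look instead at the single sampling time, chosen for a different event from the one you score. Protection from a stopping treatment follows its own schedule, and once both a normal and a delayed process have finished, they look alike.

You allowed for fusion but are scoring protection from antiserum. In these cells, more than half of bound metapneumovirus escapes within ten minutes, so slowed virus could catch up by an hour and make a useful inhibitor seem inactive.

Escape times can't be inferred from later entry steps. Astrovirus even takes longer to escape antibody than to release its genome. Make a vehicle-only curve with your antiserum at 0, 5, 10, 20, 30 and 60 minutes, expecting almost no foci at zero. If five minutes already exceeds half-escape, repeat with earlier samples. Then retest the inhibitors at the halfway time, with the antiserum step unchanged.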